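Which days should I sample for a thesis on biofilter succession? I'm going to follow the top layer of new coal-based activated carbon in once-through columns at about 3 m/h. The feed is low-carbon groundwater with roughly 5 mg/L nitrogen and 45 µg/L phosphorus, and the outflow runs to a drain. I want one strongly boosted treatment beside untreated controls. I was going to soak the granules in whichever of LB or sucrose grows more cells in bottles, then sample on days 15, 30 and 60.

Sample earlier, and drop the bottle screen. Biofilm on preloaded carbon peaks around day eight, so your first sample would come after the largest effect.

The bottles would also steer you to the weaker treatment. Mineral shortage limits growth on sucrose in a closed vessel of such water, which leaves LB well ahead. In once-through columns like yours, sucrose gives about five times as many attached cells as LB at the peak, and ten times as many as unloaded carbon. If you want to compare preloads, do it in columns at your actual flow.

To load, shake washed, dried carbon in sterile sucrose at 5.9 g/L, using 4 mL per gram, for 24 hours at room temperature and 150 rpm. Then shake it in sterile purified water for 24 hours before packing.

Expect extra cells in the effluent for about two weeks. By two months, both the attached count and the community should resemble your controls. Run replicate sucrose and unloaded columns, and sample on days 4, 8, 15, 30 and 60.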